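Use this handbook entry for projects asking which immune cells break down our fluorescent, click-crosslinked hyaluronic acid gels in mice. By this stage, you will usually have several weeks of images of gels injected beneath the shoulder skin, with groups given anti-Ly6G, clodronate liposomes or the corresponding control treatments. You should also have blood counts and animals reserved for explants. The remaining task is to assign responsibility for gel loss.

Never dismiss a lineage because gels still degrade after its depletion. Steps 3 and 4 carry the most weight, so budget for them first.

1. Express fluorescence as a percentage of an early reading. Log the 50% crossing and the length of any plateau, because a late start and a slow decline can give the same half-life.

2. Count each targeted lineage in explants soon after injection and near the control half-life. Stain Ly6G intracellularly to catch antibody-coated neutrophils. Calculate residual fraction = depleted count / control count. Blood is a poor guide, since neutrophils keep entering gels and intraperitoneal clodronate may spare gel macrophages. Even a few percent could supply sufficient oxidant.

3. Implant gels in gp91phox-deficient mice and controls of matching sex and background. The defect disables the burst in every arriving phagocyte, so it can all but halt degradation where antibodies do almost nothing. Slow loss in NSG mice is weaker support because they have many immune defects.

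4. Irradiate mice, transplant stem cells and inject gels. Harvest during the plateau, which may last roughly three weeks, and again as the signal falls. This shows whether breakdown waits for neutrophils to reappear.

5. Follow oxidized alginate in irradiated and healthy mice. It breaks down hydrolytically, so equal rates argue against irradiation slowing the loss of all materials.

6. Match the claim to the tests. With unchanged curves after depletion alone, state that the role of neutrophils is undetermined, and claim no compensation. With a block in step 3 and coincident recovery in step 4, state that the findings support a key role for functional neutrophils.

These manipulations reach several lineages, so macrophages remain possible contributors. Specificity requires neutrophil-restricted deletion or rescue with normal neutrophils. The procedure has only limited support, from subcutaneous hyaluronic acid, so pilot it before changing site or polymer. Mainly hydrolytic or enzymatic breakdown calls for other functional tests.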